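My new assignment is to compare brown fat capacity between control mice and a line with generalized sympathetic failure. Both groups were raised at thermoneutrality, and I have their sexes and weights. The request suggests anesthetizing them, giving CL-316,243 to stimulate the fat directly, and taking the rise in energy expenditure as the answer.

Direct stimulation still requires oxygen delivery. These mutants probably cannot defend it against anesthesia, so I could mistake a large anesthetic effect for defective fat. That mechanism is unproven, but I can avoid the risk by keeping them awake and checking the tissue separately.

I will let each freshly weighed mouse acclimate alone at 33 °C for about 90 minutes, then give saline to see what handling does. After a uniform recovery period based on pilots, I will give subcutaneous CL at 1 mg/kg and follow expenditure for three hours. The response is the spike-free mean, around minutes 40–180, less the settled baseline. I will regress it on `genotype * sex + body mass`, compare within sexes, and examine movement.

Any deficit sends me to collagenase-digested fat. There I will measure basal respiration, then add 1.25 µM CL, 1 µM oligomycin, and 10 µM FCCP, pairing genotypes and alternating chambers. If basal and normalized rates, depot mass, UCP1, and respiratory chain proteins all match, I should look beyond brown fat.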